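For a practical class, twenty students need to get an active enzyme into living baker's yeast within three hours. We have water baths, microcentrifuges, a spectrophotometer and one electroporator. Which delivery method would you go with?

I'd use the peptide reagent Xfect on intact cells. It takes about 90 minutes and everyone can work at once. Leave the wall on, since even large proteins enter about as well as they do into spheroplasts, which are too fragile for beginners. β-galactosidase is a convenient cargo because baker's yeast has none and ONPG gives a visible readout.

Before class, harvest cells from YPD at OD600 about 0.8, wash, and resuspend at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without salt. Rehearse once to confirm the signal, dose and timing, trying PBS too, since the best buffer may vary with the yeast.

Each pair complexes 4 to 5 µg of enzyme with Xfect for 30 minutes at room temperature while you give the briefing, then incubates it with cells for 30 to 60 minutes at 30°C. Wash, treat with 1% trypsin in PBS for 5 minutes at 37°C to reduce surface enzyme, and wash twice more. Permeabilise, incubate with ONPG for 30 minutes, stop with sodium carbonate, spin and read at 420 nm. Include enzyme without peptide as the essential background control, and check survival before permeabilising with methylene blue or overnight plating.

If the rehearsal signal is weak or the kit costs too much, try electroporation. Ten pairs can share one machine in about half an hour. Wash cells twice in cold water and once in cold 1 M sorbitol, and concentrate about 200-fold. Mix 40 µL with 10 to 20 µg of enzyme, desalted to prevent arcing, and pulse in a chilled 2 mm cuvette at 1.5 kV, 25 µF and 200 Ω. Allow 15 minutes of recovery in YPD with sorbitol at 30°C, then strip and assay as above against an unpulsed control.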